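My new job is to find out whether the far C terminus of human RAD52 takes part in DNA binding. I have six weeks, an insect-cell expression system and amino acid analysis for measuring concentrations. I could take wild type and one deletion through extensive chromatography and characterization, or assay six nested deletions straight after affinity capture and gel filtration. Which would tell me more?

I needn't fear that truncation will skew concentrations through altered absorbance, since amino acid analysis bypasses that.

What bothers me is that every construct has to oligomerize before I assay it. If successive cuts steer more protein into a less active assembly, I'll get a persuasive trend without ever removing a binding contact.

Here that assembly would be the closed ring, which can bind ssDNA some tenfold more weakly than the open ring and can accumulate after C-terminal deletion. Six mutants might just repeat one misleading result.

So I'll do the pair thoroughly. Other labs don't all see both forms, and SDS-PAGE, intact mass and CD can't tell me whether I have them. I'll run Resource S at pH 7.0 over 0.2–0.6 M NaCl. If two peaks appear, I'll hold the salt at the first for five column volumes before resuming. After identifying the pools by electron microscopy and gel-filtering each, I'll compare open against open, counting ten subunits per ring.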